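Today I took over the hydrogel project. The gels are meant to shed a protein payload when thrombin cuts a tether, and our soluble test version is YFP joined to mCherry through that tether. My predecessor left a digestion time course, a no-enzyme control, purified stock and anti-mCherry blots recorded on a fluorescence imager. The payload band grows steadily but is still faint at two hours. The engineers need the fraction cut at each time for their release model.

Each band is the end of a chain of events. A protein leaves the gel, stays on the membrane and binds antibody, and a fragment need not do these things as well as its parent. The imager faithfully records whatever remains. For free mCherry, the shortfall can make cleavage look five to ten times too low, so my faint band could represent half the material. I cannot hand over P/(P + U), with P as product and U as uncut signal, until I have tested it.

First, I will blot the same time points with anti-GFP to see the YFP half, and calculate the ratio for each antibody. Disagreement would reveal bias. Agreement would settle less, because my two fragments are nearly the same size and might be lost alike.

Second, I will load equal amounts of digest and no-enzyme control and calculate 1 − U(digest)/U(control). That compares the fusion with itself. It will be imprecise early on and will count any nonspecific degradation, but losing much more signal than the product gains would be a warning.

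Third comes the step that matters most for the model. I will digest some stock completely and put it on every membrane beside an equal amount of uncut stock. Then k = P(complete digest)/U(uncut stock), and each time point becomes f = P/(P + kU). If k were 0.2, an apparent 20% would really be about 56%.

Fourth, I will follow the reaction by FRET in a cuvette, setting uncut stock to zero cleavage and the complete digest to one. No membrane is involved there.

The evidence for this bias is slim, and poor transfer is only a suspected cause, so I need my own k. If it is near 1, the simple ratios will do. If the engineers want something today, they get signal shares showing the broad trend, with a warning that actual cleavage may be much higher.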